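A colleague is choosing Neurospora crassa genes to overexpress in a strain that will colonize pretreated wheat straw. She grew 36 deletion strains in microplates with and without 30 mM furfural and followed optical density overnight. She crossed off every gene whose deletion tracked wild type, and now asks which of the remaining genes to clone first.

Test all 36 strains on agar before crossing off any gene. A deletion can match wild type in wells yet be clearly furfural-sensitive as a colony, so your best target may be among the rejects. Run both formats in independent triplicate with wild type, untreated controls, and moderate and strong doses, starting at 30 and 60 mM. Score germination, lag and several days of hyphal extension separately. Shortlist genes with a reproducible defect in either format, then confirm by complementation. How often wells miss hits is unknown, but comparing your two lists will show it for this set.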